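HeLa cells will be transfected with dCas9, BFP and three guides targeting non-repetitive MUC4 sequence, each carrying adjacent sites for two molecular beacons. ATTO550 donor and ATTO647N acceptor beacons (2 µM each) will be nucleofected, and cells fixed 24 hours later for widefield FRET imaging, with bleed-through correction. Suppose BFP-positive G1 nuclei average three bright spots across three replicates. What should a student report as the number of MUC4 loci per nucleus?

The count depends on whether each bright spot represents one genomic site. The three guides target the same stretch of MUC4, far below optical resolution, so their signals merge into one spot per locus. Restricting the analysis to G1 also avoids doublets from replicated sister chromatids.

One concern is that both beacons can bind a free guide or an unbound dCas9-guide complex and give real FRET, which bleed-through correction would not remove. However, these molecules should be scattered through the nucleus, mainly adding background, whereas a target locus holds several complexes together. With only three guides that contrast is modest, but the spots here are stipulated to be bright. To change the rounded count, aggregates or chance clusters would have to contribute roughly one comparable spot in every nucleus or two. Such artefacts would tend to vary with expression and beacon delivery, and nothing described points to them. A non-targeting guide carrying the same beacon sites would measure this background directly.

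Another concern is that the count exceeds the diploid expectation of two. HeLa cells, however, are aneuploid and roughly triploid, so three copies of the MUC4 region on chromosome 3q is entirely reasonable. There is no need to treat the third spot as an artefact. Incomplete labelling or overlapping spots could lower the count in individual nuclei, but the agreement with the expected ploidy gives no reason to suspect a large loss.

The student should report approximately three MUC4 loci detected per BFP-positive G1 nucleus, consistent with HeLa aneuploidy, and show the distribution of counts. The figure should not be divided by the number of guides or beacons. DNA FISH would be the appropriate confirmation if an exact copy number for this particular stock were needed.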